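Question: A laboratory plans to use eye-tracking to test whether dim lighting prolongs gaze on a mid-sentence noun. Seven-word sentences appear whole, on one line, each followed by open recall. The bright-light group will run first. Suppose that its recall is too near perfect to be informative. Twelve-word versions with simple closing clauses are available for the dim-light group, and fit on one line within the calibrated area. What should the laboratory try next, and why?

Model answer: Longer stimuli usually raise concerns about line breaks and poor tracking at the screen's edge, but these fit on one calibrated line.

The more serious issue is that a fixed target would be timed within a small task in one condition and a large task in the other. People who can see the extent of a task may distribute their time accordingly, so material they have not yet reached could alter what they do now.

Here the printed line shows the extent, and only the dim-light group would get the longer one. If that hastens reading, it could cancel a real slowing from poor light, or even suggest that dimness helps.

The grounds for suspicion come from moving-window self-paced reading. There, lengthening a sentence can make its unchanged words about 25% faster, even when most additions come later and recall becomes harder. Budgeting from visible length is an untested explanation, and the effect is not established for eye movements, so neither its presence nor its size can be assumed here.

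The laboratory should pilot the twelve-word versions to confirm that recall leaves ceiling, then use them under both lighting levels with newly randomized participants. Trial counts and probes should be identical, and the original bright-light group should not serve as the baseline. To settle whether length matters in eye-tracking, it can randomize a third group to short sentences in bright light and compare log gaze durations on shared words, excluding the formerly final word. If the effect carries over, the long-sentence group in bright light should show shorter gazes than this third group.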